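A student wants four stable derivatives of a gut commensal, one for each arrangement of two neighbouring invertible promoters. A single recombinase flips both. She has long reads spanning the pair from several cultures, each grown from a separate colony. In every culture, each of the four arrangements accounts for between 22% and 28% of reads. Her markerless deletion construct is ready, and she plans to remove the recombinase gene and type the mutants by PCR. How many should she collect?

Each deletant arises from one cell that loses the recombinase gene. Once the remaining enzyme is gone, its descendants keep their promoter orientations. Collecting independent deletants therefore samples the arrangements in the starting population, provided none has a marked growth advantage.

Let an arrangement have frequency p. One deletant misses it with probability 1 − p, and n independent deletants all miss it with probability (1 − p)^n. Setting that probability to 0.05 and taking logarithms gives n = ln(0.05)/ln(1 − p).

Trouble arises when a promoter strongly favours one direction. At p = 0.005, the screen needs about 600 clones. It then makes sense to restore the recombinase to one deletant on a replicating plasmid, allow switching, and cure the plasmid to fix new arrangements.

Here, however, every arrangement makes up at least 22% of the population. The reads span both promoters, so these are joint frequencies and require no assumption that the switches act independently. The balance also appears in cultures founded from single colonies, as her integrant cultures will be. There is no skew for a plasmid to remove, and her plan is sound.

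For one specified arrangement, the conservative value p = 0.22 gives ln(0.05)/ln(0.78) = 12.1, which rounds up to 13 clones.

She needs all four. The probability of missing at least one cannot exceed the sum of the four separate probabilities, which is at most 4 × 0.78^n. Requiring this to be no more than 0.05 gives n ≥ ln(0.0125)/ln(0.78) = 17.6. Eighteen independent deletants suffice.

She should resolve 18 separate integrants, take one confirmed deletant from each, and type both promoters, collecting more if she wants several isolates of every arrangement. Finally, she should restreak the chosen clones, sequence their switches, and confirm that each promoter retains one orientation after passage.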